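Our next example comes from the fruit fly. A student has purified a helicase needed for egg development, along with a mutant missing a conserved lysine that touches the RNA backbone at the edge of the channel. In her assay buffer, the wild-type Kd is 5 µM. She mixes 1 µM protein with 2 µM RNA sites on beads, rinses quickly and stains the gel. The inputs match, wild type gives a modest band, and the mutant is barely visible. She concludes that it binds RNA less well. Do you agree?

You may remember that losing one outer contact often leaves a band looking normal. That happens when a long channel binds tightly and the reagents are so far above Kd that the weakened protein still binds almost completely. But look at her Kd. At 5 µM, it exceeds both concentrations, so binding is marginal from the start.

Let us put in the numbers. Call protein P and sites R, and let S be P + R + Kd. The fraction bound, [S − sqrt(S² − 4PR)] / (2P), comes to about 26% for wild type. Triple the Kd and you get 11%. A modest change in affinity shows up directly, and rinsing can widen the gap.

So yes, her ordinary reading is right. She should subtract the empty-bead background, normalize to input, repeat the experiment and report reduced binding under these conditions. Because results for edge contacts differ from lab to lab, you should check the size of any such loss by titrating protein against trace RNA.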